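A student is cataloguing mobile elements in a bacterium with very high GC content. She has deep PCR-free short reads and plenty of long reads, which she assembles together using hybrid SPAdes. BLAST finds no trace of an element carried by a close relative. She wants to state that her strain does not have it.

**1. Why is her evidence insufficient?**

The assembler uses long reads mainly to resolve a graph made from short reads. Regions underrepresented in that graph may never reach the contigs, where BLAST looks. At very high GC, more than a tenth of a genome can be left out despite deep sequencing.

**2. What should she do next?**

She should assemble the long reads independently and, if they come from older chemistry, polish with short reads. She should then compare nucleotide sequences between assemblies and find (long-read length − hybrid length) / hybrid length, excluding contaminants and duplicated ends. This check is necessary because findings vary by laboratory, and hybrids can be close to complete at 30–68% GC.

**3. When may she call the element absent?**

She may do so when the long-read assembly lacks it and raw long reads mapped to the relative give no element-specific coverage, ideally joining its flanks. Coverage across the whole element indicates presence. If the outcome is unclear, she should write "not detected in this assembly" and specify her method.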